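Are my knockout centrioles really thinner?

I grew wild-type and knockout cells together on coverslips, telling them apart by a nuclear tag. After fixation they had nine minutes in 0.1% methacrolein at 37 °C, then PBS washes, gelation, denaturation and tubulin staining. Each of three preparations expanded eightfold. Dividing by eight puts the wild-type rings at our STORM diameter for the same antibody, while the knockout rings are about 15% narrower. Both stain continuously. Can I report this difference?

A hasty verdict of "anchoring artefact" would throw away a sound observation. Methacrolein can cost centrioles about that much diameter when treatment stretches to 20 minutes, and more over hours, because dense structures stop keeping pace with the gel. Your nine minutes falls inside the recommended 7–10, however, and both genotypes shared the same bath. The agreement between wild type and STORM also confirms that control centrioles expanded as much as the gel did.

Go ahead with the standard analysis. Measure roughly 20 end-on rings per genotype in each preparation, at a matching position along the centriole and preferably blind to the nuclear tag. Divide by that gel's measured factor and take a mean for each genotype. Calculate the knockout minus wild-type difference within each preparation, then report the average of those three differences with its confidence interval.

You can describe the knockout as having tubulin rings about 15% narrower. Include the anchoring time and the STORM agreement in your methods. There is no need for a new time course or an extra correction.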